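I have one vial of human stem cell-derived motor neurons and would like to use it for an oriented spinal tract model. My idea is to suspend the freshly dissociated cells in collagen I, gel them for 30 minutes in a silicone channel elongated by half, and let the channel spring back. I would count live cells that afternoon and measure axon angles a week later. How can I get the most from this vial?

Let the channel spring back while the collagen is partly liquid, at roughly five minutes at room temperature, then set it at 37 °C for 30 minutes. Practise with labelled collagen to catch the first short fibrils. This timing matters more than the elongation. Recoil after setting can leave most neurons dead within three days, including freshly dissociated ones that pass an afternoon count. That evidence comes from embryonic hippocampal neurons, so verify it for your cells with day 3 live/dead and metabolic readings beside an unstretched gel.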